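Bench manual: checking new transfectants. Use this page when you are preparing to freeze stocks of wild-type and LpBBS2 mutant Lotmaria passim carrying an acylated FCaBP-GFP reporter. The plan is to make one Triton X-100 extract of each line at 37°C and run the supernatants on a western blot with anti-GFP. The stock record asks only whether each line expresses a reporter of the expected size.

1. Keep the single warm extraction. A comparison of detergent resistance would need 20°C, where these strains differ despite agreeing at 4°C and 37°C. For an expression check, the point at which the reporter starts dissolving is irrelevant.
2. Hold washed cells in prewarmed 1% Triton X-100 for 10 minutes, because 37°C releases the reporter in both strains.
3. Spin out the debris and blot the supernatants beside an untransfected control, which reveals nonspecific bands.
4. Record each line with the correct band as expressing, and freeze it.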